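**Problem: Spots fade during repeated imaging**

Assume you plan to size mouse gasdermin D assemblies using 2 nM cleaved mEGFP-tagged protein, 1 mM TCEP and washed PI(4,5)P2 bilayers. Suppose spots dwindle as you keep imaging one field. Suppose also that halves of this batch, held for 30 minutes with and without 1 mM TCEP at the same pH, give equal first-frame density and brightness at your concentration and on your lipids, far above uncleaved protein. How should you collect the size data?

**Assessment.** Low counts in a TCEP buffer should bring the reductant to mind. A 30-minute exposure to 1 mM TCEP, DTT or 2-mercaptoethanol lowers the density of 2 nM cleaved mouse gasdermin D on washed bilayers containing PI(4,5)P2. Labs do not all see the same thing, which is why each preparation needs its own side-by-side comparison.

In this case, that comparison is already satisfied. Treated and untreated protein agree in both density and brightness, well clear of background, under the conditions you will use. There is no reason to change the buffer. Handle the fading as you would for any fluorescent protein, with photobleaching as the first suspect.

**Procedure.**

1. Keep the batch, protein concentration, lipids, pH and incubation time as they are.
2. Move to an area of the same bilayer that has not been illuminated. If its spots are plentiful and bright, the fading is tied to light exposure. If it has faded too, check focus and illumination alignment.
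3. Focus on a field you will not analyze, and close the shutter before moving to each measurement field.
4. Choose the lowest laser power and shortest exposure that still detect a single mEGFP reliably. Fix these settings for all samples.
5. Record the first frame from several fresh fields, and do the same for uncleaved protein.
6. Calculate density as spot count divided by area, allowing for any dilution, and compare it with the uncleaved control.
7. Subtract local background from each spot's first-frame intensity. Divide by the intensity of one mEGFP at the same settings to estimate the number of fluorescent subunits. Later frames underestimate size as fluorophores bleach.

**Action.** Keep the 1 mM TCEP, and collect the size data from first frames of fresh fields.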